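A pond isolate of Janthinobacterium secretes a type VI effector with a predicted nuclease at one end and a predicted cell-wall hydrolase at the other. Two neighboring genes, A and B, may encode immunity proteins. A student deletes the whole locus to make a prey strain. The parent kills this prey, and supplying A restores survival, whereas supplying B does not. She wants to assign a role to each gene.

**1. Most people would first test each domain against that same prey. Why might this fall short?**

Kin can resist a delivered, active domain even after losing immunity. The hydrolase would then look dead and B useless. Secretion checks and catalytic mutants cannot expose an activity to which the prey is insensitive.

**2. What should she do?**

She should add a second prey, such as laboratory E. coli, checking susceptibility by expressing each domain in it, with the hydrolase directed to the periplasm. Because foreign prey lack immunity to the attacker's other effectors, she must delete those along with the one under study. This attacker should still secrete Hcp but kill no more than a secretion-deficient mutant. She then supplies an empty vector, the full effector, or either secreted truncation, and challenges both species carrying neither gene, A, B, or both.

**3. What would establish a second pair?**

B, but not A, would protect against the hydrolase truncation. Prey susceptible to both domains should need both genes to withstand the full effector.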